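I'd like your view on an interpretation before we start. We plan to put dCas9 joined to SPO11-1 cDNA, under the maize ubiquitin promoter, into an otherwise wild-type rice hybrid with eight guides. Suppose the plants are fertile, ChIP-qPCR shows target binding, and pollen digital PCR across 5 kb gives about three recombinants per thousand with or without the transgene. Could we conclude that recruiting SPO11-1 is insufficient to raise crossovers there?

Your argument assumes that a trimmed gene remains active, and none of your observations tests that. Removing introns can alter expression or eliminate splice variants, while a resident normal gene hides the defect.

Here the plants' own SPO11-1 accounts for fertility, and dCas9 accounts for binding. An inactive fusion would give everything you describe. In rice, the cDNA fusion can indeed fail to complement a null that the genomic fusion rescues, perhaps for one of those reasons. You might report a limit of targeting without ever having delivered working SPO11-1. Also, three per thousand lies within the assay's usual range of false recombinants, so the counts could be largely error.

Rebuild with the intron-containing genomic sequence. Other groups have had mixed results, so check the two versions side by side in homozygous spo11-1 regenerants from a heterozygote's seed callus, with dCas9 alone as the negative control. Require restored fertility and intact fusion in anthers. Then type the test hybrid, a wild-type hybrid and mixed pollen from both parents together. Subtract the mixture's rate from each hybrid's rate, and report raw and corrected ratios, with uncertainty from all three counts, before claiming that nothing changed.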